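A liver toxicologist would naturally assume that cells containing the enzyme that activates carbon tetrachloride will be injured by it. Yet mice lacking Wnt secretion from their blood vessel lining retain some enzyme-positive liver cells and can show no detectable damage after one dose. Possibly those cells activate too little.

Similarly, after certain drugs, Leishmania parasites can exclude a death stain although their cultures mostly fail to regrow. An intact membrane doesn't establish the ability to divide. In both cases, the stain certifies one requirement of an outcome that has several.

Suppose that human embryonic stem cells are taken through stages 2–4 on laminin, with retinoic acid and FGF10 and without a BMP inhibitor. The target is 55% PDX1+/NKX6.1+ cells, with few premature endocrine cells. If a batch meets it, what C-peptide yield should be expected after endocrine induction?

Once again, a stain is being asked to forecast a response.

| Case | Visible sign | Outcome overpredicted |
|---|---|---|
| Liver | Activating enzyme | Injury |
| Parasite | Dye exclusion | Regrowth |
| Progenitor | PDX1 and NKX6.1 | Endocrine differentiation |

The yield could be robust or almost nil, and the target cannot distinguish these. Having few premature endocrine cells doesn't improve the forecast.

The analogies don't identify the warning sign, which must be learned. Without BMP inhibition, double-positive cells can express CDX2 and other intestinal genes. This accompanies poor yield, although CDX2 isn't a proven cause.

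- Stain all three markers after stage 4, and divide triple-positives by all double-positives.
- If the share is high, try 50 ng/mL Noggin throughout stages 2–4.
- Confirm any improvement by C-peptide/NKX6.1 staining after induction, because LDN193189 confined to stage 2 lowers CDX2 too, yet leaves endocrine differentiation no better.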